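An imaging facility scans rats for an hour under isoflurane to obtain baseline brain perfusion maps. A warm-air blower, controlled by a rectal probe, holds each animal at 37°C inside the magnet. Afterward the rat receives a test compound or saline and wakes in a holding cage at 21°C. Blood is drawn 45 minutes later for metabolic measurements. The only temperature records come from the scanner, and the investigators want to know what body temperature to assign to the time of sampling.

Begin with the heat balance:

C × dT/dt = M + H − k(T − Ta).

Here C is body heat capacity, T is core temperature, M is metabolic heat, H is supplied heat, k is thermal conductance and Ta is room temperature.

Isoflurane lowers M and raises k by dilating skin vessels. The blower supplies the shortfall, so the flat scanner record conceals a deficit. On transfer, H becomes zero immediately, while M and k recover slowly, even after the gas clears. With a 16°C gradient, T must fall until production catches up with loss.

Expect a low near 34.5°C at roughly 45 minutes, saline animals included, and recovery over several hours. The blood draw falls near that low. This estimate is borrowed from hypertensive rats after minor surgery, so verify it with implanted loggers sampling every five minutes, and note the air temperature.

To restore H, keep cages half over a 37°C mat for about six hours. Compare individual minima, their timing and time below 36°C, and continue recording through 24 hours.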